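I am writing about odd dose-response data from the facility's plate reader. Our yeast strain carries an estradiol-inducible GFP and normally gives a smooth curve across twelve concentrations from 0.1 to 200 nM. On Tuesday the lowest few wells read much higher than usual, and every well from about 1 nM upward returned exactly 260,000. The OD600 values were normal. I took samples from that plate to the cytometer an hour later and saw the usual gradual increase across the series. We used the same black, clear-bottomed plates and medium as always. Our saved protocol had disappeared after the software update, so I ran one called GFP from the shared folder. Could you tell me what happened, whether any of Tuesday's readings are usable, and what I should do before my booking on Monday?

The shared protocol almost certainly used a higher gain, inflating the low wells and saturating the detector at 260,000. Your cytometry shows that the yeast induced normally.

The saturated readings are unrecoverable. The OD600 and cytometry data are usable, and unsaturated wells can be compared within that plate after blank subtraction.

Before Monday:

- Look in an old results file for the gain, wavelengths, read direction and focal height, and rebuild your protocol.
- Prepare a test plate with medium, uninduced cells and cells fully induced at 200 nM. Set the gain so that the brightest well reads about 200,000 or a little less.
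- Fix that gain, save the protocol under your name and export a backup.

On Monday, add a second read at lower gain as insurance.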